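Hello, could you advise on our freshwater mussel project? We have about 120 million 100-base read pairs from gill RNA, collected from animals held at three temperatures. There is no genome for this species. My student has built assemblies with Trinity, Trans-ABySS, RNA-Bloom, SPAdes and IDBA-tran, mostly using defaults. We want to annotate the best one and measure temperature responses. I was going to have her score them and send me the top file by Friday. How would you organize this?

Ask her for two scores and separate evidence on gene recovery and redundancy. RSEM-EVAL tracks completeness and can rate a heavily duplicated, misassembled set highly despite penalizing size. TransRate favors correctness and low duplication but can put a fragmented set first. Choosing just one comes close to choosing the assembler.

1. Remove contigs under 200 bases from every file, then run both programs on exactly the same reads.

2. Compare the orders. Your first three assemblers tend to do well under RSEM-EVAL, while SPAdes, and less reliably IDBA-tran, do well under TransRate. These tendencies come mainly from model organisms, shift with settings and vary between groups, so check whether your mussels follow them.

3. Run BUSCO and list single-copy, duplicated, fragmented and missing fractions separately. Total completeness alone would let a bloated file pass.

4. Assess redundancy using duplicated BUSCOs and TransRate's fraction of uncovered bases. A few percent on each is typical of lean output, while around a third of BUSCOs duplicated is high. Genuine isoforms and paralogs contribute, so rely on differences among your five.

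5. Assess contiguity using complete BUSCOs and known mollusc proteins covered almost entirely by one contig. Adding up coverage across contigs makes broken genes look whole.

6. Make the decision from those measurements if the scores conflict. Eliminate clearly incomplete or fragmented files, then take the least redundant of those with similar completeness. An isoform survey would justify more redundancy, and costly follow-up of false transcripts would justify weighting TransRate more.

7. If every adequate file is redundant, cluster it, for example with CD-HIT-EST, and repeat the evaluation. Duplication should fall while complete genes remain. A worse RSEM-EVAL score alone is no reason to undo this.

8. Examine contigs that match unrelated proteins. Even TransRate's winner can contain many false joins.

Give both scores and your rationale in the paper. The selection and cleanup rules are practical advice, with untested effects on annotation and expression accuracy.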